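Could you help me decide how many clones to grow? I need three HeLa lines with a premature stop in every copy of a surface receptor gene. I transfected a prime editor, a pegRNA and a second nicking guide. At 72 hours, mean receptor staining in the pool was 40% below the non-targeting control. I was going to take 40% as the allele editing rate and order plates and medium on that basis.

Hold the order until you have sequenced the pool, because 40% may be too high. A targeted nickase can reduce protein without installing an edit, even while mRNA stays level, and a non-targeting control cannot reveal this. The evidence comes mainly from reporters, but endogenous genes in freshly transfected pools may also lose more protein than editing explains.

1. Set up three matched transfections: editor with the non-targeting guide, editor with your pegRNA, and Cas9 H840A nickase without reverse transcriptase with your pegRNA. Include the second nicking guide in both targeted groups.
2. At 72 hours, split each sample between staining and DNA extraction.
3. Deep-sequence the target amplicon. Divide reads carrying exactly your edit by all aligned reads to get the efficiency, e. Tally indels separately.
4. Call the normalized staining N for non-targeting, K for nickase and P for the editor with your pegRNA. Total loss is 1 − P/N, background is 1 − K/N, and loss associated with editing is roughly 1 − P/K.
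5. Compare that last value with e across replicates, and use e if they differ. The formula is unvalidated and assumes that the effects multiply, both enzymes cause equal background, and edited alleles give no signal.
6. Plan from e. With c gene copies edited independently, the fully edited fraction would be e raised to the power c. Divide three by that fraction and add a generous margin. For two copies, halving e quadruples the clones needed, so an inflated rate could leave you badly short. Treat this as a rough budget, since edits tend to cluster in well-transfected cells.
7. Sequence the clones to identify homozygotes, then confirm receptor loss after expansion. By then the editor should be gone, and its background should matter little.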